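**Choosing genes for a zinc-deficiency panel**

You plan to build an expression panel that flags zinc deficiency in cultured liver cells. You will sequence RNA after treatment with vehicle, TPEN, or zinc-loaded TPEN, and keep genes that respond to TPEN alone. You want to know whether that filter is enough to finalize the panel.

**Problem:** Copper-responsive genes could pass this filter. In aerated, zinc-free buffer, TPEN captures tightly bound Cu(I) as oxygen traps it as Cu(II). Zinc loading blocks this too, so reversal cannot identify the metal.

**Action:** Add the membrane-permeant Cu(I) chelator PSP-2, free and loaded with equimolar Cu(I), trying 10 µM for five hours. Check viability throughout, and measure whether your cells lose copper.

**Decision:** Set aside genes that respond to free PSP-2 but not to a nontoxic loaded control. Accept the others only after checking manganese and confirming them through zinc transporter manipulation.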